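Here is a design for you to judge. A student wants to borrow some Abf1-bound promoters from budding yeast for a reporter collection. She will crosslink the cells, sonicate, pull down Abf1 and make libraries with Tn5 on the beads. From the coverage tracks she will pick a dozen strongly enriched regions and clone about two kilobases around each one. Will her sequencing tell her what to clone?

Yes, it will. You may remember that tagmenting sonicated yeast ChIP material leaves many 5′ ends on the wrong side of the bound site. When you locate a protein from the separation between strands, that costs you resolution, and you should ligate adapters instead. But look at what she is cloning: two kilobases around a strong peak. A wrong-side read still marks that locus. She isn't measuring occupancy or compiling every site, either. Rough positions answer her question, so she should keep Tn5 and pick her regions as planned.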